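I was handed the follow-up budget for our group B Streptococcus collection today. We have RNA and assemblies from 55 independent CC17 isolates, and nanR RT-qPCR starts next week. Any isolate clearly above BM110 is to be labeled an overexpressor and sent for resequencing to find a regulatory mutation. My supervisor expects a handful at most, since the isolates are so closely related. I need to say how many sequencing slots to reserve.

My estimate depends on whether BM110 represents normal expression. People use it because it transforms easily, and that makes me wonder which barrier to incoming DNA it is missing.

It lacks SagCOH1II, the restriction-modification system found in about 91% of CC17. That system also methylates DNA just upstream of nanR and increases its transcription. BM110 expresses the gene at the level of a mutant with the system deleted. Our rule could thus flag 55 × 0.91, or about 50, perfectly ordinary isolates, and we would pay to hunt for mutations that need not exist.

I will fix the baseline before booking anything.

First, I will compare restriction-modification genes between our BM110 stock and the collection. A broken coding sequence will not count as carriage.

Second, I will assign every isolate a status, using PCR where the assembly is ambiguous. To confirm activity, I need a digest with an enzyme blocked by this methylation. Carrier DNA should survive, and BM110 DNA should be cut.

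Third, I will check that each isolate retains the motif upstream of nanR. Methylation-aware sequencing can resolve doubts about whether it is modified.

Fourth, I will record my predictions, with carriers high and noncarriers near BM110, replacing my estimate of 50 with the actual count.

Fifth, I need the size of the gap before choosing dilutions. I will serially dilute cDNA from one strain of each kind. At full efficiency, an F-fold excess appears log2(F) cycles earlier.

Sixth, both strains will go on every plate, and I will compare normalized values by carriage, with each isolate as one replicate. Little is known about naturally negative CC17 strains, so I must see whether ours really group with BM110.

I will reserve slots for isolates that reproducibly exceed their own group, including unexpectedly high noncarriers. Those need another explanation. I will not extend this adjustment to other genes without checking them.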